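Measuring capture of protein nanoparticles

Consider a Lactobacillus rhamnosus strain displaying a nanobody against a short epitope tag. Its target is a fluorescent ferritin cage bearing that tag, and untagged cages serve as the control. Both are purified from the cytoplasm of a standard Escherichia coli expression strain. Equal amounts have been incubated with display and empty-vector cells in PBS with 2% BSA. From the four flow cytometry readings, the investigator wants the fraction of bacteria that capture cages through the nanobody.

The choice of buffer depends on what covers the particle. Enveloped particles that bud from mammalian cells carry producer-cell glycoproteins, which probably bind lectins on lactobacilli. In that setting, Env-deleted controls can adhere more than Env-bearing particles and overstate background. Albumin leaves sugar-binding sites free, so 50 mM methyl-α-D-mannopyranoside is included during binding.

Ferritin cages made in ordinary E. coli cytoplasm have neither an envelope nor glycosylated proteins. That source of adhesion is absent, and the albumin buffer and conventional analysis are suitable.

Set the fluorescence gate on bacteria incubated without cages, and apply it to every sample. Report the percentage of positive cells for all four combinations. For tagged cages, subtract the empty-vector percentage from the display percentage to obtain nanobody-dependent capture. Read the untagged cages as an ordinary specificity control, which should give low, similar values on both strains. Finally, stain separately for surface display, because cells that lack the nanobody limit the positive fraction attainable. The existing binding measurements need no repetition with sugar.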